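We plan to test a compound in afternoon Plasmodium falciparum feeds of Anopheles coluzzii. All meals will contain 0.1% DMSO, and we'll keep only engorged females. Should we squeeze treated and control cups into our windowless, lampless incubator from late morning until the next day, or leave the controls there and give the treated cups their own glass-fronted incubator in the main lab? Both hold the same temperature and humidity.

Best answer: Solvent effects are the usual worry, but equal DMSO in every meal takes care of that.

What catches my eye is that your second option gives each group its own environment. Whatever differs between two environments becomes part of the treatment, and selecting well-fed animals can't correct for anything that acts independently of how much they ate.

A glass door admits light, so your treated females would be lit while the controls sat in darkness. That pushes control counts up relative to treated counts. You would overestimate blocking, or find it in an inactive compound.

Use the single incubator. An. coluzzii held dark from a few hours before feeding until the following morning become infected more often, and carry more oocysts, than lit females taking similar meals at the same hour. The mechanism is unknown. Put all cups in three hours before the feed, cover them all with foil while they feed, and keep them dark for roughly 18 hours more. Then move them together to a normal 12:12 cycle.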